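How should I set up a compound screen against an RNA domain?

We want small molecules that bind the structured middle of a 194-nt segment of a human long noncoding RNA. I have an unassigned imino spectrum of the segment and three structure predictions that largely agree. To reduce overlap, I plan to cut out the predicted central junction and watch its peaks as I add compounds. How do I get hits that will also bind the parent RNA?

The usual route is to cut at predicted helix edges and shorten until the fold breaks, but it can leave you screening a structure the parent never adopts. Programs can agree on a nonexistent stem, and probing can miss a real one. Folding can also fail at one length and recover at a shorter one, probably because leftover strands mispair until they are removed. Settle the construct before adding compounds.

1. Record a parent 1D imino reference. Try 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K, and use identical conditions for every fragment.

2. Take 10, 20, 30 and 40 nt off both ends together, continuing until you reach the junction region. Count any residues added for transcription.

3. Check for gains and losses. One clear new peak makes a fragment suspect. Flank peaks may disappear, but core peaks must stay. Provisionally call a peak core if any shorter fragment shows it at the parent position.

4. Mix your forward and reverse primers to make asymmetric fragments in 10-nt steps. Above all, include fragments shorter than those that failed, and watch for native peaks returning.

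5. Scan between neighbours that bracket a change, even when both fail, as when the longer has extra peaks and the shorter lacks some. Starting from the shorter, fix one end and extend the other by single nucleotides. Steps of two or three could skip the only good boundary. Then try shortening the opposite end.

6. Take the shortest fragment with every core peak and nothing new. Overlay its imino NOESY on the parent's, and test activity if you can. Only then guide assignment with models that fit the observed noncanonical pairs.

Support for this approach is narrow and comes from magnesium-free conditions, so your RNA may be less sensitive. Matching iminos do not prove identical tertiary structure, so retest every hit on the parent.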